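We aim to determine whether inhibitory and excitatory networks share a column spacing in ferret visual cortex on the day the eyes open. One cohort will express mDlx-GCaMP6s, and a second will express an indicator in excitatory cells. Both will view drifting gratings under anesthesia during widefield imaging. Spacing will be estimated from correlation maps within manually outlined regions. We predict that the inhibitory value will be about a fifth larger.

A quick comparison would announce wider inhibitory columns when the inhibitory maps might contain no repeating pattern. A uniform map fits at about 0.9 mm, against roughly 0.8 mm for real columns, so the fit alone can make one group look coarser.

Each cohort must therefore qualify before the two are compared. After filtering at 0.05–3.2 mm, we will look for recurring patches and a clearly nonlinear relation between correlation and distance. We will fit Morlet wavelets across a seed grid (k = 7, 24 orientations, 0.5–1 mm in 0.005 mm steps) and average the best wavelengths per ferret.

The deciding control will be the same fit applied to that ferret's region filled with constant correlation. For each cohort, we will present observed and control values, a paired test, and the confidence interval of their difference.

Cell types will be compared only if both are patchy and differ from their controls, acknowledging that animals, constructs and regions also differ. Should the interneuron maps match their control, as expected at this age, we will conclude that their spacing could not be established.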